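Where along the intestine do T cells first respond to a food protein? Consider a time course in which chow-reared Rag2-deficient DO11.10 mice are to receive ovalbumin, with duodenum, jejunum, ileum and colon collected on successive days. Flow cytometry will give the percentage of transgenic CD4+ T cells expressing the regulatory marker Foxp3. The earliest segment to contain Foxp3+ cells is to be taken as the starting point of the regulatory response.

Finding Foxp3+ cells does not date their arrival. Before any ovalbumin is given, their percentage among gut CD4+ T cells in these mice can surpass the wild-type value, although they are absent from the thymus and scarce in the spleen. Laboratories obtain different results, so first compare each segment with the spleen in untreated members of your colony. At every time point, include mice on the same chow without ovalbumin, and subtract their percentage from that of fed mice, segment by segment. Map the response by where a rise over the matching control first appears.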